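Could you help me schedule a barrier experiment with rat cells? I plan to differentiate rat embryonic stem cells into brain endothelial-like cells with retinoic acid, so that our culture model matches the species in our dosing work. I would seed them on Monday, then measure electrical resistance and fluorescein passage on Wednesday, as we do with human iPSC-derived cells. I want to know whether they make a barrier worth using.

Wednesday alone cannot settle that. Mouse ESC-D3 cells, under one retinoic acid protocol, need about a week on inserts. They have less than half their eventual resistance on day 3 and reach roughly 400 Ω·cm² by day 7. Whether rat cells share that pace is an open question, so measure their time course.

Start from the mouse conditions. Use 10 µM all-trans retinoic acid during endothelial differentiation and afterwards, and seed 1 × 10⁶ cells/cm² on 80 µg/mL collagen IV with 20 µg/mL fibronectin. For the mouse cells, that coating gives about twice the resistance of laminin-511. Feed daily, with astrocyte-conditioned medium and 1.4 µM hydrocortisone below.

Read at least three inserts every day through day 11, subtracting a coated cell-free blank and multiplying by membrane area. Test fluorescein on sister inserts on days 2 and 7.

If resistance peaks above 300 Ω·cm² by day 2 with little leakage, keep Wednesday. If it settles below 300, check retinoic acid, coating and seeding. If it climbs past 300 while leakage falls, schedule your experiments on that plateau.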